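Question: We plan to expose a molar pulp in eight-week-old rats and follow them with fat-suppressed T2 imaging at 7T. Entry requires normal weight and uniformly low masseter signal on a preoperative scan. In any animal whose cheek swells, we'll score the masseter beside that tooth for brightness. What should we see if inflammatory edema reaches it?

Best answer: Equating brightness with disease goes wrong when the chosen spot is bright in health, since unaffected animals then score positive too. Your slices will contain just such a spot. The pulp horns of young rats are nearly always bright in sound molars and look similar under moderate caries, so their brightness is no evidence of early pulpitis.

That mistake needs a bright starting point, however. You are scoring muscle, and every animal admitted will have shown low, even signal there beforehand.

Extra tissue water lengthens T2, so expect edema to appear as a new bright patch or streaks in the masseter on the operated side. Go ahead and score it in the ordinary way against the preoperative scan.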